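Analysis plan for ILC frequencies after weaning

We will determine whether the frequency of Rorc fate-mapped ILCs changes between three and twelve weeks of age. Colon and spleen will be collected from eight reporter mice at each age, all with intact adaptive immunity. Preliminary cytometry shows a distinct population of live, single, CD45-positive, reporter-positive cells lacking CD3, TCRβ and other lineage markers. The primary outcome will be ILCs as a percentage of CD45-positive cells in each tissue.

A hasty tally could mistake accumulating T cells for ILC expansion. Reporter-bearing T cells with downregulated receptors escape CD3 and TCRβ exclusion and may represent roughly 40–80% of this population. We will therefore acquire CD5, which they retain, in an unshared channel and define ILCs as CD5-negative. A fluorescence-minus-one control and each sample's T cells will fix the boundary. Existing estimates are few, so we will measure the CD5-positive proportion, f, for every animal and tissue. Age comparisons will use the apparent frequency multiplied by (1 − f), and CD5 plots will accompany the results.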